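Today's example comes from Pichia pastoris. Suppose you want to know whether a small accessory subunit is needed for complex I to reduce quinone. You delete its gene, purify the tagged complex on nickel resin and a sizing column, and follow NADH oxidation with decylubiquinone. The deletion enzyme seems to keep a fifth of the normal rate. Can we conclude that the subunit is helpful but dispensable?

We cannot yet, because this yeast also makes an alternative NADH dehydrogenase, NDH2, which catalyzes the same reaction and ignores piericidin A. In Yarrowia, variable amounts survive both columns, making dead enzyme look active and inhibitor-resistant. Carryover in Pichia is less certain, so test for it. Repeat the assay with 200 µM deamino-NADH, which NDH2 barely oxidizes, with and without 1 µM piericidin. If both rates match inhibited wild type, you have only background. Do not divide that by complex I content, or you will magnify it into apparent activity.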